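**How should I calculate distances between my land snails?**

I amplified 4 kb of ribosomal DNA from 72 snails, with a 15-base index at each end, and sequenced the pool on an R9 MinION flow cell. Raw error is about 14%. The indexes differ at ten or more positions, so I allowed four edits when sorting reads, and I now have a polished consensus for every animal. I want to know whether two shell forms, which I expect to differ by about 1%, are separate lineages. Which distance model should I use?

**Best answer**

Distances calculated from those sequences could split identical snails or blur a real boundary, whichever model you choose. With reads this noisy, allowing four edits can mix specimens and raise average consensus error from around 0.2% to around 2%. That exceeds the divergence you hope to detect.

Your index spacing protects you only if the tag is correctly located and carries few errors. Noisy tags can exceed the limit, searches can hit flanking DNA, and indels can bring tags closer than their mismatch counts imply. Polishing will not reliably outvote the foreign reads, so rebuild the sequences first.

1. Sort the raw reads again, requiring both indexes with at most two edits each. This is the change that matters most. Set the primer tolerance separately.
2. Filter by quality and length, then count. Each snail needs at least 30 reads, and preferably 100 or more. You may lose over half of your present reads.
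3. Try three edits for snails below 30. Resequence any that still fall short.
4. Cluster each snail's reads. Other taxa from your pool suggest index crossover. Fungi or food may have been co-amplified and need separate removal.
5. Build and polish again. Where a well-covered sequence changes, distrust the old version.
6. For a few deeply covered snails, build consensuses from repeated random subsamples at several depths. Compare them with independent references, with and without indels, and sequence more if error is still falling at your usual depth.

The size of the penalty rests on limited evidence and will vary among specimens. If you left index pairs unused, sort at several tolerances and stay below the one where their share of reads jumps.

Then calculate your distances. At 1% divergence, the uncorrected proportion of differing sites is adequate, but remember that each sequence may still carry 0.1–0.2% error, often near indels.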